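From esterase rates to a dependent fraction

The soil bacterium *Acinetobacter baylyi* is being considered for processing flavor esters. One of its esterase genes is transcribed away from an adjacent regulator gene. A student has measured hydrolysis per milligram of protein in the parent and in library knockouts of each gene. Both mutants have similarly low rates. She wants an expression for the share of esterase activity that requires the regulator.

Establish which bases the regulator knockout has lost before putting its rate into any equation. The reason follows from what makes up that rate.

Let B be background hydrolysis, E the esterase's contribution in the parent, and f the fraction of E requiring the regulator. The parent gives P = B + E, and the esterase knockout gives T = B. A strain lacking only the regulator gives R = B + (1 − f)E. Subtraction yields f = (P − R) / (P − T).

Library deletions, however, follow the gene boundaries assumed at construction and can reach into neighbors. If this one destroys the esterase gene's start, its rate is B regardless of f. The formula then returns 1 even when the true value is zero, and replication only repeats the error. A valid R requires the following steps.

1. Locate the construction primers' homology arms in the parent genome. Everything between them was replaced. Without primer records, sequence both cassette junctions.
2. Check that interval on both strands for currently annotated coding sequences, ribosome binding sites, promoters and regulator binding sites.
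3. If the esterase gene or its control region is damaged, report a combined disruption that cannot supply R.
4. In that case, delete a narrower segment inside the regulator, spare the intergenic DNA, and sequence the junctions. Where control boundaries are uncertain, begin one version just after the start codon and another farther inside. Disagreement suggests a local effect or residual regulator function.
5. Measure P, R and T together. Include knockouts of co-regulated genes to assess their contributions, and an unrelated knockout with the same cassette to control for the marker.
6. Calculate f. If losing the regulator changes B, measure a regulator and esterase double mutant, D, and use f = 1 − (R − D) / (P − T).
7. Supply the regulator alone on a plasmid. It should rescue a clean deletion but cannot restore a broken esterase gene.

The last two steps rest on general genetic reasoning. How often library deletions overlap neighbors is uncertain, so map each strain you rely on.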